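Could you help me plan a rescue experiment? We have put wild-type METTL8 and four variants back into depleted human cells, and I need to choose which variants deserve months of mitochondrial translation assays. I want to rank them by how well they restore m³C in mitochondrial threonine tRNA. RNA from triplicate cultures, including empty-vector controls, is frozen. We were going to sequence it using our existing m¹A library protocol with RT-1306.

Your ranking depends on a strong m³C signal, so settle the enzyme before thawing everything. I would start with ProtoScript II. RT-1306's ability at m¹A does not establish it as the best reader of m³C, where this ordinary M-MuLV derivative bypasses well and tends to misincorporate slightly more.

That margin is uncertain across sequences and buffers. Pilot both on synthetic m³C RNA, comparing mutated read-through reads as a share of everything reaching the site, including stops.

For the samples, add that RNA as a spike-in, ligate the 3′ adapter and demethylate two-thirds with AlkB D135S for two hours at 25 °C. Copy all portions in ProtoScript II's supplied buffer with 1 mM dNTPs and 10 mM DTT, allowing one hour at 42 °C and 16 hours at 35 °C. Ligate the second adapter afterward.

Let r be the non-C fraction at position 32, and confirm that AlkB removes most of it. Then calculate:

Relative rescue = (variant r − empty-vector r) / (wild-type r − empty-vector r).

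Advance variants whose difference from wild type clearly exceeds replicate scatter, after checking protein expression. These scores do not give absolute occupancy.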